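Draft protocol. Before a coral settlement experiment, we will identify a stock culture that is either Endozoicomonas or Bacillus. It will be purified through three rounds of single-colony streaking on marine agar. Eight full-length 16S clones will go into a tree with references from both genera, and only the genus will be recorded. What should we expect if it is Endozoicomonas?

Comments. A mixed culture is the obvious concern, but repeated streaking deals with it.

These clones do sample a repeated gene one copy at a time, and divergent copies can spread a single organism across a tree. In Endozoicomonas this can produce spurious lineages and false host-specific clades, so your eight clones may well occupy more than one branch.

To change an answer, though, that scatter must cross the boundary being tested. Your two candidates belong to different phyla, and are far more distant than the copies within an Endozoicomonas cell. Expect all eight to join the Endozoicomonas references, whichever copies you pick. No sorting by type is needed.

1. Trim the reads and remove vector sequence.
2. Align all clones and references together, and build one tree.
3. Record the genus with which the clones group.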